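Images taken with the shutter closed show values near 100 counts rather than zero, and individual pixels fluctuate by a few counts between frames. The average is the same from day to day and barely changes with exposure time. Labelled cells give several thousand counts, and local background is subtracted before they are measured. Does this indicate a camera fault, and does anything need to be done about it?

No, the camera is behaving normally, and nothing needs fixing. The 100 counts are an offset added deliberately so that noise isn't clipped at zero, and the small fluctuations are read noise. The lack of change with exposure time shows that dark current is negligible.

Your local background subtraction already removes the offset, so don't subtract it again. A few counts of noise are insignificant against signals of several thousand, and you can keep measuring as you are.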